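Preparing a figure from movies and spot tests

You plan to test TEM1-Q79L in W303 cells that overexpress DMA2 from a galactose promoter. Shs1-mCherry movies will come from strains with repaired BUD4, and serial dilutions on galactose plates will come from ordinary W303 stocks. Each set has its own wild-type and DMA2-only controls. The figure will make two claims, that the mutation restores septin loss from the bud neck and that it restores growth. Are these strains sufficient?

Check what the figure claims. Mixing these backgrounds causes trouble when the claim concerns completed division. In cells overexpressing DMA2, TEM1-Q79L fully restores division by flow cytometry with W303's native bud4 truncation, but not with repaired BUD4. Movies from one background and DNA profiles from the other would therefore overstate the rescue.

Your claims concern septin loss and growth. TEM1-Q79L restores both with either allele, so the planned strains are sufficient, and you need neither new crosses nor cytometry.

For the movies, induce with galactose for about 90 minutes, then image every 2 minutes for 2 hours at 30 °C. Score the fraction of cells that clear Shs1-mCherry from the neck. For growth, spot equal starting densities in serial dilution on glucose and galactose plates. In each assay, compare the TEM1-Q79L strain with the wild-type and DMA2-only controls from its own set.

List the genotypes in the legend as usual, and present the two panels together as your test of restored septin loss and growth.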